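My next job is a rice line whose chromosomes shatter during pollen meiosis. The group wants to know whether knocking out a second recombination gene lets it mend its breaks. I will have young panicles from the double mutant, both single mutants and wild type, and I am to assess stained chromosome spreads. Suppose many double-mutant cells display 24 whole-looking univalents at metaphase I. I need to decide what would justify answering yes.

Those univalents wouldn't justify it. Male meiocytes of Arabidopsis mnd1 dmc1 look intact in a large minority of first-division spreads, and still almost all have fragments in the second division.

I'll fix enough spikelets to catch anaphase II, when sisters have come apart, and score fragments and chromatid links in all four genotypes. Unequal sets of whole chromosomes won't go down as breakage. For each plant, I'll compare the fragmented fraction at metaphase I to anaphase I with the fraction at anaphase II. A clear rise tells me that the earlier stage overstates rescue.

Is this sure to uncover anything in rice? No. I can rely on the Arabidopsis result, and on the point that an intact appearance in meiosis I doesn't prove survival through both divisions. Whether rice has the same gap isn't established, so the paired comparison is my check on this material.

I'll answer yes only if breaks form and anaphase II is free of fragments and links. If nearly every cell there is broken, I'll report that repair remains defective.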